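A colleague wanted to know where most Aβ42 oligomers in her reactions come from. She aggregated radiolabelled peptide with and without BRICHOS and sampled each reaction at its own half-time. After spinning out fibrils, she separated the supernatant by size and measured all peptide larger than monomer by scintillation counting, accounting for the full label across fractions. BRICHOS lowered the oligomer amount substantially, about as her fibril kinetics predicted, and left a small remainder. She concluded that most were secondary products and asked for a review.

Her conclusion is reasonable. The reading she used becomes unsafe when oligomers are detected through an activity, such as membrane permeabilisation, and an inhibitor removes more signal than its kinetic effect allows. The inhibitor may then be neutralising oligomers that are still present, including those made by primary nucleation.

She measured the amount of peptide, however. A radiolabelled oligomer gives the same counts whether or not it can damage a membrane. Her collection would also include soluble oligomers carrying bound chaperone, and her label recovery shows that material was not lost on the column. The decrease matches the kinetic prediction, and a remainder is expected because primary nucleation continues.

She should finish as planned. She needs to subtract background, convert counts to peptide concentration using the specific radioactivity, and report the treated-to-control ratio beside the predicted ratio, with uncertainty from independent reactions. No additional search for silenced oligomers is needed.

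Her statement should refer to the oligomer mass that survives separation, since short-lived species may dissociate on the column and rare ones may have another origin.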